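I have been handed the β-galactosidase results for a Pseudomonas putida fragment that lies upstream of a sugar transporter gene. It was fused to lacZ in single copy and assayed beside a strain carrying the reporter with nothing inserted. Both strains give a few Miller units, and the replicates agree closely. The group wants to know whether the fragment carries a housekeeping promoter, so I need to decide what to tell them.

I should compare this fragment with a copy of itself whose promoters have been inactivated. The empty reporter may read higher than the fragment's true background, because inserted DNA can reduce read-through or change the transcript's stability. A weak promoter could fill that gap exactly, and further replicates would only sharpen the misleading match.

First I will locate candidate −10 elements on both strands, ideally from mapped start sites. For each sigma-70 candidate, I will change the adenine at −11 to thymine, preserving length, junctions and regulator sites. If several face lacZ, I need each single mutant and one lacking them all. Only the last is my baseline, since silencing one promoter can free its neighbor.

Then I will assay all the strains together in one medium and subtract the fully inactivated mean from the intact mean. A reproducible drop on mutation means the fragment is active. No drop means I detected nothing from those elements under these conditions. For today, I will tell the group that weak activity is unresolved.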